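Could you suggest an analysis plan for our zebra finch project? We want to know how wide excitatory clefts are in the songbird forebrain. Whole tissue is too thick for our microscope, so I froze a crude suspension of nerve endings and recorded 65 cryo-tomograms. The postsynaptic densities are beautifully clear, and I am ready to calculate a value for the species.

First follow each postsynaptic membrane in three dimensions, separating closed compartments from open patches and setting ambiguous ones aside. Average each group separately. Even with a beautiful density, a patch can leave the cleft about 30% too wide, inflating your species value. Rough expectations for rat are 40 nm with patches, 32 nm with closed compartments and 31 nm in intact cells. These may not transfer to finches, so use the closed group as an internal control in every preparation, and check it against intact finch synapses before calling it native.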